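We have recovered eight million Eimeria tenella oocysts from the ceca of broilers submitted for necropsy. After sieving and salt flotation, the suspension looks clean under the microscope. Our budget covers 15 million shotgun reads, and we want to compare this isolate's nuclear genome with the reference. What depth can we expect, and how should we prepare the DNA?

A sequencer samples whatever DNA is in the tube. If the extract holds parasite nuclear mass N, organellar mass O and foreign mass F, the nuclear share of reads is approximately f = N ÷ (N + O + F). Therefore:

Depth = reads × trimmed read length × f ÷ 53 Mb.

Sporulation takes each oocyst from two nuclear genomes to eight, so N quadruples within three days and then stops. This at least matches organellar replication, leaving O at only about 6% of parasite DNA.

That leaves F. Chicken and bacterial DNA are invisible under the microscope, and a fresh, clean-looking preparation can give almost no parasite reads. Foreign DNA probably decays during storage while DNA inside oocysts persists, so f can keep climbing after N is fixed. Five weeks can raise depth roughly fortyfold, with most of the added coverage coming well after sporulation. The procedure follows from this.

1. Put the oocysts, cleaned on harvest day, into 2% potassium dichromate at about 21°C with agitation.
2. Check for about 90% sporulation on day three.
3. Continue until five weeks after harvest. Sixteen days may give two-thirds as much coverage. Do not freeze early, since that should preserve F.
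4. Wash out the dichromate. Bleach if you wish, without counting on it to replace storage.
5. Break with 0.5 mm glass beads, starting with three 30-second bursts, and extract.
6. Compare the yield with 0.5 µg per million sporulated oocysts, or 4 µg here. A large excess suggests foreign DNA.
7. Measure f in a shallow pilot, because even aged material falls well short of theoretical depth. Otherwise, budget on roughly 9×. After sequencing, check the mapped fraction and classify unmapped reads.

The evidence is narrow, the mechanism untested and the optimum unknown. To time your own batch, measure parasite nuclear copies per nanogram weekly by qPCR and proceed at the plateau.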